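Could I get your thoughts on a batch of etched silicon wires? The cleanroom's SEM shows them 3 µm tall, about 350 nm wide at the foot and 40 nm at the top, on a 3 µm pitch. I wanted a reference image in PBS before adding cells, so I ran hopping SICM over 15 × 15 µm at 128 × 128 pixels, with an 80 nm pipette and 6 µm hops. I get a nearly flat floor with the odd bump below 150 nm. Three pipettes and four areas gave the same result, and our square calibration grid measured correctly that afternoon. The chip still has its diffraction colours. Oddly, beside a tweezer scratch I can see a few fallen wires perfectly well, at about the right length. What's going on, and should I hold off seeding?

Most likely the wires are standing and the SICM is missing them. Walls only 3° from vertical barely block the current, and the 40 nm tips are smaller than your aperture and pixels, so the pipette reaches the floor before retracting. Fallen wires and your grid present broad surfaces, which explains why you see them. Widespread collapse would litter every scan, and the colours suggest the array survives.

I'd go ahead and seed, keeping the chip wet and avoiding the scanned areas, which may be damaged. For confirmation, tilted SEM of a spare piece that has been in PBS will distinguish wires from stumps.

For a SICM reference, try tilting the pipette and its hopping axis to about 33° above the chip, with hops above 5.5 µm. The best angle is uncertain, so test on a spare. Wires will look like steps until rotated into substrate coordinates, and shadows will hide some floor. Finer pixels might catch tips but won't reveal walls, so use SEM for dimensions.

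Keep generous hops over cells, since unseen wires remain obstacles, though membrane-covered ones may show.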